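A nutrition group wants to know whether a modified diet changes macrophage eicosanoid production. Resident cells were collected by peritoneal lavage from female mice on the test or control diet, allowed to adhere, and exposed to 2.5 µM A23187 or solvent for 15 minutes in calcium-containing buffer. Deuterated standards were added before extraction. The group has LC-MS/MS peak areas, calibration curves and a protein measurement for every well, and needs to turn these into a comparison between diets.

The calculation follows the path from cell to detector.

1. Start with synthesis. Ionophore admits calcium, which promotes fatty acid release from membranes and activates 5-lipoxygenase. The amount of product depends on both the cells' machinery and how well the trigger engages it.

2. Ask whether the trigger suits the cells. In mouse macrophages grown from bone marrow with M-CSF and then polarised, a short ionophore treatment can understate capacity. There, sterile-filtered Staphylococcus aureus-conditioned medium at 1% v/v for 3 hours is the preferred single stimulus, although support is thin and differs among laboratories, so it needs checking at the bench. The present cells came from peritoneal lavage. Such macrophages respond well to A23187, and the ordinary calculation can proceed.

3. Account for extraction. An analyte and its deuterated standard are lost in nearly equal proportions, so their area ratio cancels the loss. The amount is n = (analyte area ÷ standard area) × standard amount ÷ f, where f is the calibration slope of area ratio against amount ratio.

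4. Account for cell quantity. Fuller wells make more product, so calculate q = n ÷ protein mass. Sum q within each product class to obtain Q.

5. Confirm the response. For every mouse, calculate Q(ionophore) ÷ Q(solvent). Values clearly above one in control-diet animals show that stimulation worked. If the solvent value is below the quantification limit, use that limit and report the ratio as a lower bound.

6. Remove resting release. The stimulated well includes baseline production, so the evoked output is D = Q(ionophore) − Q(solvent).

7. Compare the diets. Average replicate wells within each mouse, then estimate the difference in D between diets with a confidence interval, allowing for shared cages.

That difference describes the diet's effect on calcium-triggered eicosanoid production. The existing samples answer the question without a change of stimulus.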